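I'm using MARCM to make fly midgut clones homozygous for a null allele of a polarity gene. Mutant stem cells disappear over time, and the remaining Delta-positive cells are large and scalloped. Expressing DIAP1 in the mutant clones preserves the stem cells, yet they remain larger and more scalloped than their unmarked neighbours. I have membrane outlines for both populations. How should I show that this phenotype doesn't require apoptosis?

Your neighbouring cells lack DIAP1, so they cannot settle this. DIAP1 is capable of enlarging intestinal stem cells without any mutation, and scalloping increases with size even in normal cells. Evidence for the enlargement is limited, so measure it in your clones.

Use a wild-type FRT chromosome to generate neutral clones with and without DIAP1. Induce and dissect them alongside both kinds of mutant clone. The neutral DIAP1 clones are your essential baseline: protected mutant stem cells must be larger than these before you attribute their size to something besides apoptosis. Comparable enlargement leaves the cause unresolved.

For each stem cell, obtain aspect ratio and form factor, 4π × area/perimeter². If form factor declines with area, choose a size band populated by all genotypes and confirm that areas within it agree. Compare gut medians, repeat with different bands, and present counts and unrestricted results too.

If mutant cells are equally scalloped with and without DIAP1, and more so than equally large neutral DIAP1 cells, apoptosis is unlikely to be the main explanation. Other death pathways remain possible.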